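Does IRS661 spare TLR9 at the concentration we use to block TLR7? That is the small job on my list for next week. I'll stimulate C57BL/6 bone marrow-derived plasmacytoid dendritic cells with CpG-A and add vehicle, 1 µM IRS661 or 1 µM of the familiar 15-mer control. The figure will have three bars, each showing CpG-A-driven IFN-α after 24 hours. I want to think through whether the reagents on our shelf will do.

The one that deserves a moment's thought is the 15-mer. Despite its reputation, it stimulates these cultures when given by itself, producing plenty of IL-6 and some IFN-α. It also adds to the IL-6 induced by influenza or polyU, and at 5 µM it dampens polyU-driven interferon. For an IL-6 endpoint or a dose series, I would try an IRS661 scramble and validate it against vehicle first.

My three bars, though, are all IFN-α from cells given CpG-A, and my oligo dose is 1 µM. Under those conditions the 15-mer makes little difference to the response, so it is a fair comparator.

I'll divide each culture among the three treatments, use one CpG-A dilution for all of them, and assay the supernatants together. I'll repeat this with marrow from separate mice. Similar values across the bars will support IRS661 sparing this TLR9 response, while a consistent drop with IRS661 will argue against selectivity at our dose.

There is nothing new to order, and I'll go ahead with the 15-mer.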